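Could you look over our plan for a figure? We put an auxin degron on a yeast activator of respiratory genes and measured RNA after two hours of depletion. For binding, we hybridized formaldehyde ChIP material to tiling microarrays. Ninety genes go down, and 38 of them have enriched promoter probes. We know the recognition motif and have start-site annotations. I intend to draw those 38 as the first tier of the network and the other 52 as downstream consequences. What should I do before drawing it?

Split those 52 first. Arrays read only what crosslinking and immunoprecipitation recover, so they inherit ChIP's blind spots. For Hap2/3/5, roughly a third of occupied sites can go undetected, often near start sites. Your factor's rate is unknown, so check how many independently established targets your arrays recover.

1. Scan every promoter for the motif, paying particular attention to the region from 200 bp upstream to 100 bp downstream of the start site.
2. Draw genes with enrichment over a motif as likely direct, those with only a motif as possibly direct, and those with neither as likely indirect. Short motifs also occur by chance.
3. Consult a good independent ChIP-seq dataset. It may rescue many candidates, but keep those that are negative twice.
4. Test the remainder by motif mutation or, if the motif has adjacent pyrimidines, by UV footprinting. Compare replicated pyrimidine dimer maps from irradiated cells and naked DNA, looking for the damage pattern of known bound sites and its disappearance after auxin.

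Footprints establish occupancy, while motif mutation tests whether the site drives expression.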